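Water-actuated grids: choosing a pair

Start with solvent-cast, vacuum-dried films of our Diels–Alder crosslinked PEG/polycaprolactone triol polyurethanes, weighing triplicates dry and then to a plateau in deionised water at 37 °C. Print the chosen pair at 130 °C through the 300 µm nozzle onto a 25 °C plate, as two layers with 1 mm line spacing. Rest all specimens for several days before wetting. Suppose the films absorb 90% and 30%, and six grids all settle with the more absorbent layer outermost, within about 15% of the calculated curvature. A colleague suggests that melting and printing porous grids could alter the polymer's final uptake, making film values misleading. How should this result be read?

At 130 °C, Diels–Alder crosslinks open, which is what lets these networks print. If they stayed open, the grids could swell more than the films. However, the adducts re-form on cooling, and several days of rest allow printed and cast material to approach much the same state. The PEG content, which largely sets uptake, is unchanged. Gaps between strands speed wetting and hold free water, but they do not change how much the polymer itself absorbs at equilibrium.

The bending also tests the suggestion. Assuming similar densities for polymer and water, uptakes of 90% and 30% imply linear swelling of roughly 24% and 9%. Curvature scales approximately with that difference, so a large change in the mismatch would have been evident. Agreement within 15% is about what variation in strand dimensions would allow, and all six grids bend the predicted way.

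Read the result as ordinary differential swelling, adequately predicted by the films. Keep this pair, and continue choosing pairs from film uptake.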